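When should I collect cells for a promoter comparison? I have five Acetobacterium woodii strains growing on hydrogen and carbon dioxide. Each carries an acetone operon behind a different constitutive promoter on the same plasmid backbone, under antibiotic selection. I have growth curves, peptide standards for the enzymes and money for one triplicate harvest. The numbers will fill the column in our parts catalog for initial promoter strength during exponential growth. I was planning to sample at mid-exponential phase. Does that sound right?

Yes, harvest at mid-exponential phase.

Timing becomes a problem when enzyme levels are used to choose a strain that must keep producing after growth slows. Strains that look alike early can diverge by stationary phase, and plasmid expression can fall even with antibiotic present. For that decision, a single harvest is better placed in early stationary phase. Your catalog, however, asks for initial strength during exponential growth. A later decline cannot alter that quantity, and a late sample would mix it with whatever happened afterward.

1. Use each strain's growth curve to locate mid-exponential phase in the bottles you will actually use. The five strains may get there at different hours.
2. Grow three independent cultures of each with the same medium, antibiotic exposure and pH regime, since culture conditions can shift even early enzyme levels. Keep gas available throughout.
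3. Take 15–50 mL per culture, using the larger volumes for thinner cultures. Chill, pellet at 4,000 × g for 10 minutes at 4 °C, and store at −80 °C. Save the supernatant if you want to confirm acetone formation.
4. Quantify each enzyme against its peptide standards, in nanograms per microgram of soluble protein. Sum the enzymes in the operon and keep the individual values too.
5. Measure a native carbon-fixation enzyme as a benchmark, without assuming that it is constant across strains.
6. Rank the promoters by mean operon abundance and report the spread among replicates. If one is unexpectedly low, test for plasmid loss or deletions before calling the promoter weak.

Record the growth phase and culture conditions beside each catalog value, and note that strength was read as protein abundance from this operon. Your single planned harvest answers the question, so there is no need to pay for a later one.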